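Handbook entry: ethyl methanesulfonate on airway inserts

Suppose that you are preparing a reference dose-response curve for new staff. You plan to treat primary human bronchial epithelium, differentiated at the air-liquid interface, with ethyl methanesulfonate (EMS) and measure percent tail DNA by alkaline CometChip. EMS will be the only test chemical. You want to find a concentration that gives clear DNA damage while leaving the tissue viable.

Run the ordinary alkaline assay, without repair inhibitors.

These cultures need special care when the chemical forms bulky adducts, as benzo[a]pyrene does. Hydroxyurea and cytarabine (AraC) must then be added to hold repair intermediates open as breaks. The usual 1 mM and 10 µM raise damage in the vehicle controls, so that work calls for a quarter of each. EMS, however, is a direct-acting alkylating agent that gives a clear signal unaided. There is no inhibitor dose to adjust.

1. Assign replicate inserts from one donor and culture batch to vehicle and to several EMS concentrations. Matching the tissue keeps batch differences out of the curve.
2. Prepare the EMS dilutions just before use, following the rules for handling mutagens. EMS hydrolyzes in water, so old solutions deliver less than intended.
3. Give every insert the same vehicle, volume and exposure time, over normal basal medium. Concentration should be the only difference between groups.
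4. Measure cytotoxicity on matched inserts. Dying cells fragment their DNA, which can be mistaken for genotoxicity.
5. Dissociate the tissue gently and keep the suspensions cold. This limits both handling damage and repair after exposure.
6. Load the chip, lyse the cells, unwind the DNA in alkali and run the electrophoresis, keeping treated and vehicle samples together. The alkaline conditions reveal the strand breaks and alkali-labile sites that follow EMS treatment.
7. Stain, score and summarize tail DNA for each insert, then compare each concentration with vehicle. The insert is the replicate because it is the unit you treated.

Adopt as the reference a concentration that clearly exceeds vehicle with little loss of viability, and leave hydroxyurea and AraC out of the protocol.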